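When does a low count mean that little was there? In a transwell assay, cells crawl through a porous membrane, and those on its underside are counted. During long assays some cross and then drop into the well, so a drug that loosens their grip can seem to block migration. Any measurement made on one fraction inherits the rules that decide what ends up in it.

**Worked case**

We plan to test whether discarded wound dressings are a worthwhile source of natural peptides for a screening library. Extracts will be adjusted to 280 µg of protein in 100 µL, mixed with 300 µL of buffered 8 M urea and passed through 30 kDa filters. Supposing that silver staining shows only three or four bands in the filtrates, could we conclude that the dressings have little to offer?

Here too, one compartment stands for the whole, and wherever attachment decides which compartment things reach, the tally reflects sticking as well as abundance. The filtrate corresponds to the counted underside, and the used filter to the neglected well. Cells are missed because they let go, whereas peptides are probably missed because they hold on to large proteins or the membrane. Both counts err low, and a useful source could be abandoned.

The conclusion would be premature, since urea alone recovers wound peptides poorly. Fallen cells can be counted where they lie, but these peptides need a new extraction. Prepare three aliquots in urea: one without additive, one with 0.05% RapiGest surfactant and one with 0.1% trifluoroacetic acid. Incubate for 30 minutes, filter at 10,000 g and compare the lanes. If either additive enriches the pattern, extraction was limiting, and the dressings should be judged using whichever buffer identifies more unique peptides.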